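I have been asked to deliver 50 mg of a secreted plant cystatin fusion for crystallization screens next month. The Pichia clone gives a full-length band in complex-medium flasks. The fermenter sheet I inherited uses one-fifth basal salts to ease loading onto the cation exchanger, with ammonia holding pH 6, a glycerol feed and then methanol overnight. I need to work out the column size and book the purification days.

I will put 5 g/L ammonium chloride into the medium before setting the pH and inoculating. My whole purification schedule assumes there will be intact protein to load.

The sheet seems to cover nitrogen through the base line, but starting ammonium depends on how much phosphoric acid gets neutralized. A fifth of the acid leaves about 70 mM instead of 350 mM, enough for only about 12 g/L of dry cells. Later additions follow acidity and may not maintain that reserve. In such medium, proteolysis can start abruptly and consume the entire product, so tomorrow morning's sample could be too late. Starvation as the trigger is unproven, and the remedy rests on limited experience. I will therefore check ammonium and save supernatant for reducing gels every few hours from the glycerol feed onward.

The salt adds roughly 12 mS/cm at the start, so I will book diafiltration ahead of the exchanger. I will size the column once the pilot shows how much full-length fusion I have, and lower the dose only if a comparison run keeps it intact.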